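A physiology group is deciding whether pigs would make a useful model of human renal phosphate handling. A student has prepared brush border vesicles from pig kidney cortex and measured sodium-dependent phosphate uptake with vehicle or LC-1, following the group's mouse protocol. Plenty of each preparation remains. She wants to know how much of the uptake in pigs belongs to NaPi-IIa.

**1. Can her existing measurements answer the question?**

They cannot. LC-1 was published as a NaPi-IIa inhibitor, but it also inhibits NaPi-IIb and NaPi-IIc, so it measures total SLC34 activity. The mouse protocol works because those two contribute almost nothing in mice. In humans they inflate the estimate by about 20–40 percentage points, and she cannot assume that pigs resemble mice.

**2. What should she run and calculate?**

She should assay vehicle, LC-1 and a selective NaPi-IIa blocker such as BAY-767 side by side, in triplicate, during linear uptake. NaCl minus KCl uptake gives V for vehicle, S for BAY-767 and P for LC-1. For each pig, the fractions are (V − S)/V for NaPi-IIa, (S − P)/V for NaPi-IIb/c and P/V for everything else.

**3. What needs verifying in a new species?**

Potency and selectivity may not carry over. She should titrate both compounds in pig vesicles and test the working concentrations against each pig SLC34 transporter expressed separately. Partial block by BAY-767 would understate NaPi-IIa, whereas cross-inhibition would overstate it.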